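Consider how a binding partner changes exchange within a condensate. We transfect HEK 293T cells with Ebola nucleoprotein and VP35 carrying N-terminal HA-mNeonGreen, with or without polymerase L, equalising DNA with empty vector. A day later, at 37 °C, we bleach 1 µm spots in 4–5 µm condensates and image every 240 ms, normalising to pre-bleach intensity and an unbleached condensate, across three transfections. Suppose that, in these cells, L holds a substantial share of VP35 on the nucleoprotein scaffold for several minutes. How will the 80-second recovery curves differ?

Fluorescence returns to a bleached spot as dark molecules leave and bright ones replace them. Freely moving or briefly bound VP35 can exchange within our recording, whereas VP35 held for several minutes mostly stays in place. Because the spot is a small part of the condensate, plenty of unbleached protein remains available, and the reference condensate corrects for fading during imaging.

We might wonder whether mNeonGreen disturbs VP35's contacts with nucleoprotein or L. To erase the difference, it would have to prevent L from retaining VP35, yet that retention is occurring in these cells with the tagged protein. Both conditions also carry the same tag, so it does not undermine the comparison.

We therefore expect the curve with L to recover less completely by 80 seconds. Both curves will rise early as mobile VP35 exchanges, but with L the signal will settle towards a lower apparent plateau, perhaps still creeping upwards. The gap will roughly reflect the extra share of VP35 retained, which we will measure as a larger immobile fraction on this timescale.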